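An immunologist would naturally assume that a T cell carrying CD161 will still display it after stimulation. Strong stimulation, however, depletes this protein from the surface, probably by drawing it inward. A stain that serves well for resting cells then misses responders.

A mycologist might equally expect all spores outside airway cells to take up a wall dye brightly. Yet the cells leave external spores faint, probably by halting germination, and these get counted as engulfed. Each worker trusts a stain validated on material that the experiment has not altered.

**Exercise**

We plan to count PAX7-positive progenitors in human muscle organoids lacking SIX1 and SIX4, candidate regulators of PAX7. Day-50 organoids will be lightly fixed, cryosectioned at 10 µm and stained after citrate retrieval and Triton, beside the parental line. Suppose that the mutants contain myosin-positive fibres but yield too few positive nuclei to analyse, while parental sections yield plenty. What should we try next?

**Solution**

The parental line, like resting T cells or spores grown alone, vouches only for an undiminished signal. The deletion could leave progenitors too faint to score, making their depletion look worse than it is. PAX7 is nuclear and the sections are already permeabilised, so the suspected problem is low abundance rather than retreat from the surface.

Mouse fetuses lacking Six1/2/4/5 offer a lead. Their progenitors, which probably make less PAX7, are missed by a citrate and Triton protocol that works in littermates, but appear after acetone. Whether organoids behave similarly needs testing. Give adjacent mutant sections citrate, acetone or both, using acetone at −20°C for 10 minutes and air-drying for 10 minutes before blocking. Include no-primary controls. If specific nuclei emerge, adopt that treatment for both lines. If none do, stain for MYOD and myogenin to ask whether the cells have differentiated before declaring them lost.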